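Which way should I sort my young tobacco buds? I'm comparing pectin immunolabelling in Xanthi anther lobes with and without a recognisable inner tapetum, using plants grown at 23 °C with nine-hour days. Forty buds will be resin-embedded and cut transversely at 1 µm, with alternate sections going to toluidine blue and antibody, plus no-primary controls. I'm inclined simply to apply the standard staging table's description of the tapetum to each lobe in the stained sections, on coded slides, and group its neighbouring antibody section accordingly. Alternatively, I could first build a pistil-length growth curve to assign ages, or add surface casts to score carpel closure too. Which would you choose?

Your comparison is defined by whether a lobe has a recognisable inner tapetum, and the toluidine blue section shows that directly. At 1 µm, its neighbour passes through mostly the same cells, so the classification transfers to the antibody section with very little uncertainty. Lobes within one young bud need not differentiate together, which would undermine a single stage assigned to the whole bud, but scoring each lobe accommodates that.

The most plausible way for a staging table to mislead you, even with clean antibody controls, is that its landmarks may not coincide in Xanthi grown at 23 °C under short days. A given bud size or degree of carpel closure might accompany a different state of the anther than it did in the plants used for the table. Yet you are borrowing only the description of the tissue. Cultivar and day length may change when the tapetum appears, but they are unlikely to make it unrecognisable. A pistil-length curve would estimate age, and casts would describe another organ. If either disagreed with the section about the presence of a tapetum, you would believe the section, so neither would change your groups.

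There is some potential for circularity because toluidine blue itself stains acidic pectins. However, the tapetum is identified by cell position, shape and dense cytoplasm, which do not depend on wall colour, and coded slides keep the antibody result from influencing the call. Some lobes will be transitional, but occasional blind misclassification would tend to soften a difference, and an external measurement could not resolve those cases. The no-primary controls cover the separate possibility that developing tapetal cells simply give more background signal.

I would choose your simple option: score each lobe on the coded stained sections and group the adjacent antibody section accordingly, without the growth curve or casts. Keep bud identity as a grouping factor in the analysis, since lobes from one bud share their development and fixation and are not independent replicates.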